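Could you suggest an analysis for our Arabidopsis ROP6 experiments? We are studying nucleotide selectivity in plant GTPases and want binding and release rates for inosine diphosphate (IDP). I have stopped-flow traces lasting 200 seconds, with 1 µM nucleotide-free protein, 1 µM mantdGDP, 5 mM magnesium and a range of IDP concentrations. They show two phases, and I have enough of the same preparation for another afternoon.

The standard treatment lets two ligands race for uniformly receptive protein, which forces any sluggishness in the protein itself into the IDP constants. KRas appears to have a minority population that binds only after a slow conversion. I don't know whether ROP6 does, so use your afternoon to find out.

First, and most importantly, collect 200 seconds with IDP omitted. Fit the bimolecular rate equation numerically and inspect the residuals for an unexplained late rise.

Second, substitute GDP for IDP. Provided GDP stays bound to ROP6 over this period, it will lower the plateau, and any extra slow phase cannot be replacement. Measure probe release with a GDP chase too, and fix that rate.

Third, if the controls reveal slow protein, extend the model with a pre-equilibrated exchange between unreceptive and receptive forms, allowing only the latter to bind. Otherwise, keep the simpler scheme.

Fourth, fit the IDP-free trace jointly with the whole series, and calculate Kd as koff/kon. Reject any solution that matches the IDP traces but misses the control.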